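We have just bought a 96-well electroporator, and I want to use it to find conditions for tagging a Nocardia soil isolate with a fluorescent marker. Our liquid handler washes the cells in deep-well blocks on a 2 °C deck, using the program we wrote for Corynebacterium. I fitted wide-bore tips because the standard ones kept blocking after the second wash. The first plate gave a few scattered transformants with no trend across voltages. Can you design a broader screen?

Make wash temperature the first factor in your screen. Blocked tips suggest that the cells are aggregating on the chilled deck, and wider tips simply pass the aggregates along. Wells then receive unequal amounts of cells, many probably hidden from the DNA, so more voltages would mostly add noise.

Divide an unchilled culture between two blocks. Run one as before, and run the other with deck cooling off and room-temperature liquids. Give both three water washes and a 10% glycerol wash. Inspect samples under the microscope, bring them to the same density, and cool both finished suspensions for an equal, short period.

Load them into alternating wells with a fixed DNA dose and one pulse setting, leaving some wells without plasmid. Score each well as colony count/(µg DNA × proportion plated), verify colonies by PCR, and repeat from new cultures.

The case for warmer washing comes from one strain in cuvettes, so your instrument needs this check. If dispersion and yield improve, rewrite the program accordingly and then scan voltages.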